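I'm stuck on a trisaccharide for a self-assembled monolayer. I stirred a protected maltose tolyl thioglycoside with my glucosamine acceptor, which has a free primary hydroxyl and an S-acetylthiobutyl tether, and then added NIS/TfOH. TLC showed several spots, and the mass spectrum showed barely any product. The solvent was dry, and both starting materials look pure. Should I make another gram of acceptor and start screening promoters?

Mixtures like yours can arise when a sulfur-seeking promoter meets a thioglycoside and a thioester in the same flask. It probably attacks your tether as well as your donor. Even p-toluenesulfenyl chloride (p-TolSCl) with AgOTf can fail on premixed partners, so change the order of addition before screening or making more. Spending the promoter on the donor first can restore yields of around 70%.

Dry the donor alone over activated 4 Å sieves in dichloromethane (0.1 M) for 30 minutes. At −78 °C, introduce AgOTf (3 equivalents) in 1:1 ether/dichloromethane and, five minutes later, p-TolSCl (strictly 1.0 equivalent). Hold the acceptor back until the color has cleared and TLC shows no donor, normally within ten minutes. If that stalls, check your reagents. Then trickle in the acceptor (0.9 equivalent) in dichloromethane and warm to −20 °C over an hour. When it is consumed, add diisopropylethylamine and filter through Celite.

This explanation is unproven and rests on few substrates, so start small. Verify the product mass and the S-acetyl proton signal near 2.3 ppm, then scale from your isolated yield.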